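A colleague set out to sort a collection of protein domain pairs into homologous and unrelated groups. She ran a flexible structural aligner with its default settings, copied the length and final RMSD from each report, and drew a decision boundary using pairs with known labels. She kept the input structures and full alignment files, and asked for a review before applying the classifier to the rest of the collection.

Using the aligner's final RMSD is customary, but when it is measured after each fragment has been repositioned, it gives away much of what distinguishes the classes. The freedom that forgives distortion in homologs also greatly improves the fit of decoys, whose short fragments are often similar despite being differently assembled. Default limits and penalties on bending leave this weakness in place.

Her alignments can stay. The essential revision is to score them on the input structures, with every fragment transformation dropped.

For each alignment, she should extract the N residue matches, preferably as they stood before any last extension under a rigid distance cutoff, since that alters both features. She should read the corresponding unbent Cα coordinates and center each domain on its matched atoms, giving column vectors aᵢ and bᵢ. Singular value decomposition of H = Σ bᵢaᵢᵀ yields USVᵀ, from which the single best rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ. Her new RMSD is √(Σ‖aᵢ − Rbᵢ‖²/N). Automatic outlier removal must be off, or it will erase the very mismatches she needs. If the new values are not generally above the bent ones for identical residues, she should check which coordinates were loaded.

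Next she should redraw the boundary using s = RMSD − mN, where smaller means more likely homologous. Both m and the threshold should maximize rejection of training negatives at her target sensitivity, for example 90%. For p-values, she can take the lower normal tail of (s − μ)/σ, with the mean μ and standard deviation σ taken from random unrelated pairs, provided their scores look normal.

How much improvement to expect is not well established. She can find out by comparing the old and new true negative rates on unseen superfamilies at matched sensitivity, reporting difficult decoys apart from random pairs, which flatter a classifier.

Finally, homologs with large hinge motions deserve inspection and perhaps separate scoring of their domains. She should not claim to distinguish homologs from unrelated proteins of the same fold without testing that case.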